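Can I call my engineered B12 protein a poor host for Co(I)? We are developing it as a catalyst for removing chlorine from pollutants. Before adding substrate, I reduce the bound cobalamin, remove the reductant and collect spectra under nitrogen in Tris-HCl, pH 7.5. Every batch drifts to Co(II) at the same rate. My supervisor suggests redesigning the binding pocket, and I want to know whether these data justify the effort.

Best answer: They don't yet, because every batch has shared one possible reactant, the buffer. A repeatable rate tells you how this protein behaves in Tris. The natural B12 protein CarH keeps Co(I) longer in phosphate than in Tris under anaerobic conditions. This may not carry over to your scaffold, but checking is much cheaper than redesigning.

Split one batch and move half into pH 7.5 buffer containing 50 mM sodium phosphate and 100 mM NaCl, using a thorough exchange. Keep pH, ionic strength, temperature, degassing, lighting and reductant removal alike for both halves. Record the loss near 388 nm and the growth near 475 nm. If the traces are exponential, obtain k from A(t) = A∞ + ΔA·exp(−kt) and compare the half-lives, ln(2)/k.

If phosphate slows the loss, use it, and add increasing amounts of Tris back to see whether the rate climbs. That would implicate the Tris, though it could act through impurities or changes in the protein. If phosphate precipitates a metal you need, screen other buffers similarly. Judge the pocket only after that comparison.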